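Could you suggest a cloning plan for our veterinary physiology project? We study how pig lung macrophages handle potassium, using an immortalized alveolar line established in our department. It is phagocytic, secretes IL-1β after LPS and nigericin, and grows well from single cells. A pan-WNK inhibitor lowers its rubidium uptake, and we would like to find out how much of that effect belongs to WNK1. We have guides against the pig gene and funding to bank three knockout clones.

Knock out ASC first, and make your WNK1 clones in that background. Your nigericin response indicates a functional NLRP3 inflammasome, which is triggered more readily when WNK1 cannot replenish chloride and potassium. Direct editing could therefore lose the complete knockouts to pyroptosis while cells with a working allele fill your plates. Rubidium uptake should be measurable without ASC.

Disrupt PYCARD, which encodes ASC, and choose a clone that has lost IL-1β release after LPS and nigericin but retains inhibitor-sensitive uptake. Deliver Cas9-GFP and your WNK1 guides to it, sort fluorescent cells singly, and expand about 40 colonies. Identify nulls by sequencing and by blotting from a gradient gel after overnight cold transfer. Bank them together with control clones from the ASC-deficient parent.

This advice comes from sparse evidence in immortalized mouse macrophages, where the cause of death is presumed, and it may not carry over to pigs. Budget provisionally for one null per five clones. A plate of your original line, edited alongside, will help show whether the extra step was necessary.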